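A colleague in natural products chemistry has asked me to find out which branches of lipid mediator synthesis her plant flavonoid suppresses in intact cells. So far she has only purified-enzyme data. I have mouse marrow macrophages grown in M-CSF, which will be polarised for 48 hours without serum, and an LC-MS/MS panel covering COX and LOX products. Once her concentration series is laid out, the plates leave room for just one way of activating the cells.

A quick run with A23187 could have me reporting that the compound spares a pathway that was hardly running. At 2.5 µM for 15 minutes, ionophore can be a poor trigger in these macrophages, and I cannot measure inhibition of a signal already near the detection limit. Staphylococcus aureus-conditioned medium should give much more room across COX and 5-, 12- and 15-LOX products, so I'll build the assay on that.

1. I'll request one batch, ready-made, from a biosafety level 2 lab. It should be supernatant from a laboratory strain in brain heart infusion broth, filtered at 0.22 µm. Changing batches could change potency.
2. I'll use donors of one sex, as female cells can yield roughly three to five times more.
3. I'll replace the medium in the six-well plates with 1.5 mL PBS plus 1 mM calcium chloride per well, then pretreat with flavonoid or matched solvent.
4. I'll add 15 µL conditioned medium, making 1% v/v, and leave the plates for 3 hours at 37 °C. Each phenotype needs vehicle wells with 1% uninoculated broth, and one well gets stimulus without cells.
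5. I'll move supernatants into 3 mL ice-cold methanol spiked with deuterated standards. After more than 2 hours at −20 °C, they can be centrifuged, acidified and extracted on C18 for LC-MS/MS.
6. I'll measure viability and protein, since dying cells could mimic inhibition.
7. For each class, I'll divide the protein-normalised stimulated amount by the vehicle amount. Only clearly induced classes will be scored for inhibition against the stimulated solvent control.

Experience elsewhere is mixed, and the advantage may partly reflect the longer incubation, so I won't count on a particular gain. I'll run the compound-free wells first and titrate dose and time if induction is feeble or cells detach.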